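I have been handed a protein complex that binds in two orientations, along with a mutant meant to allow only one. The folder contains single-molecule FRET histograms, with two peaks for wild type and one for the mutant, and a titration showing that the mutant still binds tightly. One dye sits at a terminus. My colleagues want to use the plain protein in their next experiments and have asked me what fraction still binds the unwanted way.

My first thought is "about zero," but those histograms test mutation and dye together. Even a terminal dye could weaken just the unwanted orientation, letting a feeble mutation finish off its peak. Two wild-type peaks tell me only that both orientations survive labeling, and the other orientation could account for the tight binding. For now, the answer lies between almost none and nearly the wild-type share, which could be a majority.

Above all, I need the mutant itself measured with and without dye in one independent assay.

First I'll model the dye in both orientations and find sites clear of both interfaces and the mutations.

Next I need a readout that works without fluorescence. If the orientations differ mechanically, I can pull single complexes through site-specific tethers, keeping only curves in which a known marker domain on each partner unfolds.

I'll assign whole curves, since final force alone would misclassify a strong complex that lets go after a stabilizing domain unfolds. The fractions should hold steady across pulling speeds, and mutations against opposite orientations should move them in opposite directions.

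Then I'll compare wild type between methods. If FRET underrepresents the unwanted orientation, I should expect it to flatter this mutant.

The decisive run is labeled against unlabeled mutant, ideally beside both wild-type forms. I can't borrow a correction from wild type, because the effects needn't be additive.

For each fraction f, I'll calculate the odds f/(1−f). Labeled odds over unlabeled odds gives the dye bias. Unlabeled mutant odds over unlabeled wild-type odds gives the mutation's effect. Merely halving odds of four to one would leave two-thirds binding the unwanted way.

I'll report the unlabeled fraction and move the dye as a further check. Evidence on how common this bias is remains thin, and brief contacts may favor whichever orientation forms faster. Since my colleagues' samples may sit for hours, I'll also vary the contact time.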